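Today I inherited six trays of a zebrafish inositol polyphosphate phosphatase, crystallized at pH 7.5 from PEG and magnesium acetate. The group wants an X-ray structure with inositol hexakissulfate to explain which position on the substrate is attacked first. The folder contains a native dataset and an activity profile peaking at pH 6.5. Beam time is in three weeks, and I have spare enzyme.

Normally I would pipette a few millimolar inhibitor into a drop, but that assumes it binds at the pH that happened to give crystals. With so highly charged an analogue, a shift of 2.5 units can cost about two orders of magnitude in potency. Moving to the activity optimum is also a guess, because that describes the substrate, whose phosphates take up protons far more readily than sulfates do.

This week goes to inhibition curves. Holding substrate concentration [S] constant, I will determine IC50 and, separately, Km from pH 7.5 down toward 3, as far as the enzyme stays measurable. Provided inhibition is competitive, I can convert with Ki = IC50/(1 + [S]/Km). Then [L]/([L] + Ki) gives a hopeful estimate of site filling at ligand concentration [L], ignoring rival ions and the lattice. Strong binding at 7.5 would spare me any transfer.

Failing that, the trays stay as they are and the finished crystals go wherever inhibition is strongest, within what they can bear. I will mix the soak from scratch, buffered heavily enough to overwhelm carryover and the ligand itself. Should pH 3.0 win, my starting recipe is 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor for 10–25 minutes at 16 °C, adjusting inhibitor toward its solubility limit. For freezing, only PEG and glycerol change, to 22% and 30%. Poorer diffraction would call for less time or several smaller pH changes.

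I will accept the complex when omit density shows the full ligand, oriented by its axial sulfate. One tetrahedral blob probably means a free ion. If nothing appears, I will reconsider pH ahead of overnight soaks or cocrystals.

This recipe has little testing behind it, and I am also dropping magnesium acetate. A matching salt-free soak at 7.5 would help show which change mattered.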